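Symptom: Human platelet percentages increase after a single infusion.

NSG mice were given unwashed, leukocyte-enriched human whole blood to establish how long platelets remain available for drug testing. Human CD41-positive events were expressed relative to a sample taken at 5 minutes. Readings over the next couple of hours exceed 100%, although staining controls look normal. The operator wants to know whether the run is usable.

Likely cause: Human platelets, like the accompanying red cells, are partly held outside the circulation by 5 minutes. Treating that low count as the full dose makes their apparent reentry look like impossible survival.

Action: Keep the run, report raw frequencies too, and do not cap values at 100%. Next time, spike the infusion with about 20 µl of washed fluorescent mouse red cells and bleed repeatedly from minute one. Platelets rising against a steady tracer point to reentry rather than sampling error. This check matters because the explanation rests on sparse data.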